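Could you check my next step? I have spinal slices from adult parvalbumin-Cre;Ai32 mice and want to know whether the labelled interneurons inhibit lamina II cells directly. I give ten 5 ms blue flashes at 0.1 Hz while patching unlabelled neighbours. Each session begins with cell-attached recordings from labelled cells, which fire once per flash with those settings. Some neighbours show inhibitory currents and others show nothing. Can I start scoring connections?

Go ahead and score them, looking for currents that begin at a short, nearly constant delay across the ten sweeps.

Blank traces become misleading when the light fails to fire the presynaptic neurons. That can happen in the first weeks after tamoxifen induction of Ai32, when photocurrents are still small, or when flashes arrive faster than a population can follow. Your cell-attached recordings settle the matter, because the labelled cells fire on every flash in your preparation, with your mapping light and rate. Your driver is also constitutive, so there is no induction period to wait out.

Overlay the sweeps for each neighbour and measure onset latency, its variation and current amplitude. Hold the cell well away from the chloride reversal potential so that inhibition is visible. Where an input looks direct, seek confirmation by checking that tetrodotoxin abolishes it and that adding 4-aminopyridine restores it.

Count the silent neighbours as having no detected input, with the usual caveat that slicing cuts some axons. Then report the connected fraction and keep your present stimulation settings.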